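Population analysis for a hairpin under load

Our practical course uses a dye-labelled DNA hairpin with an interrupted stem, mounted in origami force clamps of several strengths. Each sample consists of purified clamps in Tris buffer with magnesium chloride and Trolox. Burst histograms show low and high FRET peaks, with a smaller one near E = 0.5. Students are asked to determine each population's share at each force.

1. Fit three Gaussians with all areas free, because each population may respond to load. A fixed middle area is for background that arises when protein and origami are together and disappears without the carrier. These samples contain no protein, so that correction does not apply.
2. Divide each area by the total of all three, since there is no reason to exclude the middle population.
3. Inspect the residuals to confirm that three components suffice, then plot the shares against force to show how tension redistributes the molecules.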